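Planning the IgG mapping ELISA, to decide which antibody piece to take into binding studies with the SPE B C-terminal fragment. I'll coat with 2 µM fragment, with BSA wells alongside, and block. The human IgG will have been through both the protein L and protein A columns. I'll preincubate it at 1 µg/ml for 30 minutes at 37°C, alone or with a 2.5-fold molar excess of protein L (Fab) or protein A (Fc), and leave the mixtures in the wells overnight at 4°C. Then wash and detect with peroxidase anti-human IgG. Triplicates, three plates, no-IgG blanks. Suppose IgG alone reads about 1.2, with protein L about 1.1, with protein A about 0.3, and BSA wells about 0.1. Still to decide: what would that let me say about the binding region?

This would point to binding mainly through Fc, so I'll take Fc into the binding studies.

After subtracting the BSA background, the signals are 1.1 for IgG alone, 1.0 with protein L and 0.2 with protein A. That is about 9% inhibition by protein L and 82% by protein A. Passage through both columns means that the IgG can bind either competitor.

Could too little protein L be hiding Fab binding? The IgG is about 7 nM and each competitor about 17 nM, so protein L may not cover every Fab, and its failure to compete is weak evidence alone. However, protein A removes most of the signal at the same excess, leaving little for an independent Fab interaction to explain. Protein A also binds VH3 Fabs, but more weakly and on only part of the IgG pool, so that is unlikely to account for such a large drop. More protein L would hardly change my choice.

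I can say that binding is predominantly Fc-dependent, without claiming the exact contact site or excluding a minor Fab contribution.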